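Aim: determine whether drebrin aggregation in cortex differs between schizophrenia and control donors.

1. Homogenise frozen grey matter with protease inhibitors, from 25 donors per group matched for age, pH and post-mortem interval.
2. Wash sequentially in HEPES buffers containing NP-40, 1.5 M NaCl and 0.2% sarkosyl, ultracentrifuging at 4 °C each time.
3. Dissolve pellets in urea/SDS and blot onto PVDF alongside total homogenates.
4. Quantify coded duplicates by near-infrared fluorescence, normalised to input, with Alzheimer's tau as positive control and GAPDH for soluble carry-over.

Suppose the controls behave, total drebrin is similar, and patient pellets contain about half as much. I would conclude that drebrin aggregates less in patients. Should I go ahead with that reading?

The measurement is the share of drebrin that still sediments after these washes, so I'm asking what could halve it. Similar totals and normalisation to input argue against lower expression. Matching for age, pH and post-mortem interval, together with protease inhibitors, makes unequal degradation less likely. GAPDH addresses soluble carry-over, and tau shows that the procedure recovers a robust aggregate.

Neither control tells me whether normal synaptic structures also reach the pellet. Drebrin binds filamentous actin and is concentrated in dendritic spines, where the cytoskeleton connects to the postsynaptic density. That density is unusually resistant to detergent. High salt should strip some drebrin away, but I wouldn't trust cold NP-40 and only 0.2% sarkosyl to clear all of it. Even a small surviving fraction of normally assembled drebrin could outweigh any true aggregate.

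That background might be tolerable if it were equal in both groups. However, schizophrenia is associated with fewer dendritic spines in parts of the cortex, so patients may contribute less of this material per gram. Similar total drebrin doesn't settle the matter, because the protein could shift into dendritic shafts or a more extractable pool without changing in amount. Fewer spines or weaker anchoring could therefore give your result with every control behaving.

I would report less detergent-insoluble drebrin for now, and make the aggregation reading depend on two checks. First, probe the same pellets and inputs for PSD-95 and actin, since a parallel fall would favour reduced synaptic or cytoskeletal material. Second, re-extract pellets under actin-depolymerising conditions with stronger detergent, verifying that those markers are depleted while tau remains. A drebrin difference that persists would support reduced aggregation much better. I'm fairly confident that the present reading risks mistaking normal anchoring for aggregation, though I can't say how much of the difference that would explain.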